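Surface biotinylation is meant to measure how much of a protein reaches the outside of a cell, by tagging its exposed lysines. Mouse TMC1 can arrive there and still label faintly, probably because its lysines are sheltered by the membrane or paired with opposite charges.

Antibody staining similarly misses nitric oxide synthase in many hippocampal neurons after standard fixation, which probably obscures the epitopes. Gentler fixation brings those cells into view. Both methods report abundance multiplied by accessibility, and either factor can fall.

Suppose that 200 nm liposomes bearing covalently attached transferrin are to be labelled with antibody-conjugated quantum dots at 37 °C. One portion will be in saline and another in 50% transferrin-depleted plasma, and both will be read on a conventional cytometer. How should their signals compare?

The portions share a target but differ in what lies around it, and anchoring a site does not keep it exposed. Plasma proteins could shelter transferrin as the membrane is thought to shelter lysines. The plasma portion may therefore read low, falsely suggesting lost ligand.

Adsorbed coats on polystyrene and silica give 5–20% of their buffer signal in 50% plasma, despite depletion and retention, probably owing to loosely associated proteins. Grafted ligands may differ, so measure the effect. Concentrate the liposomes until their combined scatter exceeds the blank, hold that concentration, and compare probe titration plateaus. Since this cover, unlike fixation, should rinse off, wash a plasma-exposed portion and label it in saline. Also read a prelabelled, washed portion in plasma. If both match saline and free transferrin is negligible, attribute any drop to hindered binding.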